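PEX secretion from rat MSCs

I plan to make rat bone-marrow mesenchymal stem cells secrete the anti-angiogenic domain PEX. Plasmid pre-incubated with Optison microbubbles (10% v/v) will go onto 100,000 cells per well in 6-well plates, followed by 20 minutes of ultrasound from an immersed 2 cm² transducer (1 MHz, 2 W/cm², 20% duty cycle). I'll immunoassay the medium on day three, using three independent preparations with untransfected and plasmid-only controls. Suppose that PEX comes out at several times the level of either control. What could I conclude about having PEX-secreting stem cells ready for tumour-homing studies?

Let's imagine that the homing study fails despite a good immunoassay, and work backwards. Neither control receives ultrasound or bubbles, so what could that step have done unnoticed?

It could have damaged the cells or changed their identity. Cavitation opens membranes and can kill or detach some cells, and our exposure adds up to four minutes of active ultrasound. But survivors generally reseal within seconds to minutes, whereas differentiation usually takes sustained cues over days to weeks. To spoil the plan, one exposure would have to change most of the secreting survivors persistently. Some cell loss is much more likely than that.

Could the signal be something else? PEX is part of MMP-2, which these cells make naturally, so the antibody may detect both. Ultrasound would have to raise endogenous MMP-2 several-fold over three days to mimic our result. Leakage from a fraction of damaged cells is unlikely to do that, since MMP-2 is mostly secreted already. Transgene expression is the better explanation, and a blot showing the smaller PEX band would settle it.

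Finally, PEX interferes with MMP-2 activity at the cell surface, so it might slow the cells carrying it. They have other proteases and adhesion routes, however, so losing homing altogether seems unlikely. This is something the homing study should measure against sonicated, empty-vector cells.

We could reasonably conclude that the transfection worked and that we have a PEX-secreting culture, most likely still mesenchymal stem cells, suitable to take into homing studies. The immunoassay itself does not measure identity, homing or PEX activity, so we would include the usual viability, marker and differentiation checks on the batch. We should use it within the first few days, because plasmid expression will fade.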